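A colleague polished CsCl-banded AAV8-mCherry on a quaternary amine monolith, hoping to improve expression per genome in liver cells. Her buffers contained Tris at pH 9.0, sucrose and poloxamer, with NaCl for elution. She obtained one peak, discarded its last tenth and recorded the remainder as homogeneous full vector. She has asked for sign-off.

Her buffers contain no magnesium, which controls selectivity in this separation. Without it, full AAV8 capsids with an exposed VP1 N-terminus largely sit under the main peak, escaping both CsCl banding and her tail cut. She should repeat the gradient with 10 mM MgCl₂ in both buffers, since 2 mM is unproven for AAV8, and exclude the late peak that resolves. These particles appear less potent, although the evidence is limited. Comparing the fractions at several equal genome doses will show whether she gains the modest improvement expected.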